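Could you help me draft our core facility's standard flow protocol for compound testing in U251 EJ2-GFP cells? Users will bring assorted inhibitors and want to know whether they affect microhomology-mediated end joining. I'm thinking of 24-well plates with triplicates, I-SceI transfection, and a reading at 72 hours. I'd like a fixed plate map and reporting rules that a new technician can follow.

Build the map so that every treatment appears both with and without I-SceI. Birabresib lights up this very line in the absence of nuclease. Several other inhibitors show no such robust effect, so each submitted compound needs its own check. Otherwise, added fluorescence could mask inhibition and you would report a compound as inactive.

Assign row A to vehicle and rows B through D to compounds, one dose per row. Give columns 1 through 3 the nuclease and withhold it from columns 4 through 6. Treat and harvest both halves together.

Have the technician read columns 4 through 6 first, comparing each row's GFP-positive percentage with row A. Where background is unchanged, release the standard result from columns 1 through 3. Where it rises by a sizable share of the usual I-SceI response, report the measurement as confounded.

Write the follow-up into the protocol too. Send those compounds to an assay with pre-cut, non-replicating plasmids, using a 2-hour pretreatment and flow cytometry 24 hours after transfection. Normalize to a transfection marker and to parallel wild-type fluorescent protein plasmids under each treatment, and issue the result as plasmid repair.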